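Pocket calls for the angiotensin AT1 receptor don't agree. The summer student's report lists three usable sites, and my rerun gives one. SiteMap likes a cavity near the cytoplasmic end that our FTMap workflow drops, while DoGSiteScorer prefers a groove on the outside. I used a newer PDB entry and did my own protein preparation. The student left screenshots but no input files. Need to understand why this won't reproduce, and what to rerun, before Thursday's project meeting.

My best bet is that you mapped a different receptor conformation. AT1 entries include inactive structures (4YAY, 4ZUD) and active, nanobody-stabilised ones (6DO1, 6OS0), which differ greatly at the cytoplasmic end. Next likeliest is preparation, since leftover fusion partners, nanobodies or missing loops can create or hide pockets. The student may also have used a looser definition of usable.

Disagreement between the programs is normal. SiteMap and DoGSiteScorer largely score cavity shape and character, while FTMap looks for concentrated probe binding. None models the membrane by default, so check the outside groove against the OPM boundaries.

First, see whether the cytoplasmic cavity appears in the raw FTMap output. If it does, your workflow's filter is dropping it. The usual 16-cluster cutoff comes from soluble proteins and can reject real intracellular or intrahelical GPCR pockets. Keep the cavity as a candidate if it ranks in the top three in FTMap or FTSite for either entry, and try summing adjacent hot spots within it before discarding it. Then identify the student's entry from the screenshots' object names, or email them, as their server account may still hold the jobs.

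Run both entries with both your preparation and a minimal one (receptor chain only), through all three programs plus FTSite, submitting the server jobs today. Match sites by lining residues. Differences that follow the entry point to conformation or construct, while those that follow the preparation point to your protocol. If nothing recovers three sites, suspect the cutoff.

On Thursday, show which sites survive which runs, with the sartan pocket as your positive control, and call any supported only by screenshots unconfirmed.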